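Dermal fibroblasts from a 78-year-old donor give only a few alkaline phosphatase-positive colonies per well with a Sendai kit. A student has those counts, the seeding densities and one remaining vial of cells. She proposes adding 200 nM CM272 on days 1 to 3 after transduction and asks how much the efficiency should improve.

Start from what a cell needs to found a colony. Let d be its chance of receiving the vector, m its chance of then maintaining factor expression, and c its chance of converting once supplied. Efficiency is E = d × m × c.

For a drug added after delivery, d is fixed, and therefore:

E(drug) ÷ E(vehicle) = (fold change in m) × (fold change in c).

With lentivirus, CM272 leaves transgene expression unchanged and improves factor binding to chromatin, giving approximately 1 × 3. Borrowing that answer assumes that m also holds steady with Sendai. Yet Sendai depends on continued RNA replication, and CM272 activates type I interferon response genes. The product can become 0 × 3, which no number of wells repairs.

She should therefore spend her vial on Sendai alone, or on episomal transfection followed by CM272.

The failure has little documentation, and its mechanism is inferred. Any spare cells can test it in three wells each of drug and vehicle. Declining vector RNA with preserved viability during the first week would implicate m.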